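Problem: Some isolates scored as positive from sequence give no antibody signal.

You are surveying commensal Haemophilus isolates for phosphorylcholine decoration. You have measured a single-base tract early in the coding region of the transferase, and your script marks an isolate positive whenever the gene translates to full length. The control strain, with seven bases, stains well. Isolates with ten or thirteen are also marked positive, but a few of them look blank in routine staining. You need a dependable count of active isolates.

Possible cause: The script treats an intact frame as proof of a working enzyme. Each three-base change in the tract also adds or removes an amino acid, and a single extra residue can be enough to eliminate the modification. Every positive call at an untested length is therefore in doubt.

Remedy:

1. Store frame and function as separate fields.
2. Compute d = n − r, where n is the observed length and r is a length with demonstrated activity, here seven.
3. Assign ON where d is zero and the remaining gene matches the control. Assign OFF where d is not a multiple of three. The exception, a frameshift late enough to leave a functional protein, does not apply to an early tract.
4. Change all other in-frame lengths, here ten and thirteen, to "in frame, function unresolved" and remove them from the ON total. This is the main correction. Export them as missing in binary tables.
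5. For now, quote a range of A/N to (A + U)/N, where A is the ON total, U the unresolved total and N all isolates.
6. Test several independent isolates at each doubtful length, including active and frameshifted controls. Resequence the tract from the material tested.
7. Validate blanks by showing that the acceptor molecule is expressed, since it can switch off on its own. For a protein acceptor, use a denaturing blot or mass spectrometry, because adjacent sugars can block antibody binding on intact cells.
8. Set a length to ON if the product is consistently found, or OFF if it is consistently undetectable. Where identical alleles give mixed results, inspect the other genes in the pathway.

Limits: This effect is documented for one enzyme, without an established explanation. Do not assume that longer tracts are generally inactive. Any in-frame length shown to work in your gene counts as ON. Repeats in promoters have no reading frame and need their own calibration.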